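Anyone hunting for self-cleaving DNA would assume that a strand running fast through a denaturing gel has been cut. But leftover salt lets certain guanine-rich strands curl up and travel with the real fragments. Collect that band repeatedly, and you may enrich molecules that never cleave.

Plant biochemists have their own impostor. When leaf proteins are run without a reducing agent, antibodies can light up a band resembling their target bound to a partner. It is probably the plentiful enzyme Rubisco, though nobody knows why it appears. In each case, two explanations share one address.

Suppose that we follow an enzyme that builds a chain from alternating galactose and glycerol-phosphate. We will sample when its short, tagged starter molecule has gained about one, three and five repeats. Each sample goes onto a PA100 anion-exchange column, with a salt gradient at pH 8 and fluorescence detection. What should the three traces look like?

This plan also lets a single position speak for a molecule, so anything sharing that position will be overlooked. The starter's peak is the shared address, and the lengthened chains are its unnoticed occupants. Expect three similar traces, with little sign of a staircase of later peaks. The enzyme will seem slower than it is.

The particular reason is that neutral galactose makes a short chain leave this column sooner, while charged glycerol-phosphate makes it leave later. Five complete repeats can roughly break even, and a gentler gradient may not help. Run the samples on a 25% polyacrylamide gel beside untouched starter, photograph the fluorescence, and stain with Alcian blue and silver. Save the column for single additions or for much longer chains.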